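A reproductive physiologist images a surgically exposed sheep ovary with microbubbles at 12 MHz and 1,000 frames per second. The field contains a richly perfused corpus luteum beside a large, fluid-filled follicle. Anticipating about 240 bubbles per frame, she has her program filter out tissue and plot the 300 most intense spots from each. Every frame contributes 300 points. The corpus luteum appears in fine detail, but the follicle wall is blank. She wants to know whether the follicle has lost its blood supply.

**1. What should she do before drawing a biological conclusion?**

She should process the same recording with the 300-point ceiling switched off and all other settings fixed. Every frame reaches the ceiling, so weaker candidates are being rejected. Luteal bubbles, residual tissue and noise can plausibly take all the places, wiping out the wall's circulation although only 240 real bubbles are expected. She should then compare the wall with the avascular follicular fluid. Organized vessels exceeding that background would show that the blank was an artifact.

**2. If vessels appear, how does she obtain a map she can measure?**

Lifting the ceiling lets spurious points in along with real ones, so she must reduce clutter and noise before locating bubbles.

She first corrects motion by phase correlation. Next she applies singular value decomposition to about 800 frames and places the tissue cutoff at the singular value curve's first inflection. If tissue echoes survive, she adds a temporal high-pass filter, starting near 50 Hz. This attenuates axial speeds under c × cutoff / (2 × transmit frequency), or about 3.2 mm/s for a sound speed c of 1,540 m/s. Small wall vessels may flow more slowly and require a lower cutoff.

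She then subtracts the standard deviation of intensity in the follicular fluid from all intensities. She separates the two flow directions by temporal frequency sign and localizes each with a Gaussian point spread function, trying 3 × 3 pixels against other sizes and leaving the ceiling off. Finally, she joins detections by optimal assignment and keeps tracks spanning 10 or more consecutive frames.

**3. When can she trust the outcome?**

The fluid should hold almost no tracks, the beds should be distinguishable, and counts should settle at reasonable values unaided. These starting settings come from limited eye imaging, and the steps have not been validated individually. She should therefore vary them and check that noise in the fluid represents noise at the wall. A persistently blank wall is reported as not reconstructed with these settings until she has investigated filter losses, slice position, sensitivity and actual perfusion.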